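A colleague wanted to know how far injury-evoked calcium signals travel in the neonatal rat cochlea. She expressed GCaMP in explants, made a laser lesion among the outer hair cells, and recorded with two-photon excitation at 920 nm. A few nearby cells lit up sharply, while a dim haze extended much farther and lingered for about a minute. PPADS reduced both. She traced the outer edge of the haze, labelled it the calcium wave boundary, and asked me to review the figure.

It is customary to accept reversible, PPADS-sensitive brightening as calcium, but damaged cochlear epithelium can pass both tests with no indicator present. That brightening also lasts around a minute, so her boundary may overstate the spread.

I asked her to lesion explants without GCaMP from several littermates, since one blank recording could miss an intermittent signal. Age, culture time, turn, depth, power, gain and lesion size should all match. In both groups, she should subtract a quiet background region and calculate ΔF = F − F₀ at increasing distances from the wound, using the 30 seconds before injury for F₀. Ratios alone would exaggerate changes in the dim controls.

The boundary belongs where brightening still follows cells that stain for GFP and clearly exceeds the control response. Her sharply outlined cells probably do report calcium. For now, the haze is a PPADS-sensitive fluorescence increase. Evidence for indicator-free brightening is limited and comes from mice, so these controls will also tell her how much it matters in rats.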